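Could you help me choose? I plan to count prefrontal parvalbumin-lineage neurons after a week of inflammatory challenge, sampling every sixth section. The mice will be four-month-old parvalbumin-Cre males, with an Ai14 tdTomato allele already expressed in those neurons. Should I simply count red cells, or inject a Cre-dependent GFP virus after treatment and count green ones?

Counting by fluorescence after an injury can miss the worst-hit cells if their signal fails. Cultured cells dying of a reporter virus infection, for example, go dark and get scored as uninfected. Parvalbumin can fade too. In treated pups without a reporter, viral access to the faded neurons depends on their remaining Cre, which you would stain for at the injection age.

But that problem needs a label that still depends on the driver. Your reporter's stop cassette is already permanently excised, and tdTomato runs from a constitutive promoter, whatever parvalbumin or Cre does next. Count the red cells with your usual sampling, and skip the injection.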